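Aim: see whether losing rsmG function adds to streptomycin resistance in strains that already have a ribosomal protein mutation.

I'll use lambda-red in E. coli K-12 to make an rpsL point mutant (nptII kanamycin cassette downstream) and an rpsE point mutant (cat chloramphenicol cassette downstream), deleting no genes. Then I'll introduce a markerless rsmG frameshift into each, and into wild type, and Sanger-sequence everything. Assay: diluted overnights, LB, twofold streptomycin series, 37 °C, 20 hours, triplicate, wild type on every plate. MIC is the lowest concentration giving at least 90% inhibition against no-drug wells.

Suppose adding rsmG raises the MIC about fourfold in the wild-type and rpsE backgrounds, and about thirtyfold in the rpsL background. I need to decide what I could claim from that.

Each fold change compares a strain with its own parent, and the only intended difference is the markerless rsmG frameshift. The cassettes are therefore present on both sides of the relevant comparisons, and any constant multiplicative effect they have on the MIC cancels. The question is whether they could act in a way that does not cancel.

Direct cross-resistance is a poor candidate. NptII phosphorylates kanamycin and neomycin but not streptomycin, which is structurally different, and Cat acetylates chloramphenicol. Neither should protect against streptomycin.

Altered expression of neighbouring genes is more plausible, since rpsL lies upstream of rpsG, fusA and tufA, and rpsE also sits within a ribosomal protein operon. To explain the pattern, however, the insertion would have to amplify the effect of losing rsmG about eightfold. A disturbance of essential translation genes that large would probably also show as poor growth. There is a much more direct explanation: RsmG methylates G527 of 16S rRNA, beside S12 at the streptomycin binding site, so the two mutations alter the same pocket. A cassette-only strain, with and without the frameshift, would formally settle the point, but it is unlikely to change the reading.

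Resolution also matters, because a twofold series leaves each MIC uncertain by about one dilution. Fourfold is two steps and thirtyfold is about five, so a reproducible three-step gap is meaningful, provided that all endpoints lie within the tested range.

The supportable claim is that rsmG loss increases streptomycin resistance in all three backgrounds. Its effect in the rpsE mutant matches that in wild type, with no detectable interaction, whereas with this rpsL allele it is roughly eightfold greater than independent multiplicative effects predict. That is positive epistasis for resistance. It should be reported with the absolute MICs and limited to the alleles tested, with the shared binding site offered as the likely mechanism.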